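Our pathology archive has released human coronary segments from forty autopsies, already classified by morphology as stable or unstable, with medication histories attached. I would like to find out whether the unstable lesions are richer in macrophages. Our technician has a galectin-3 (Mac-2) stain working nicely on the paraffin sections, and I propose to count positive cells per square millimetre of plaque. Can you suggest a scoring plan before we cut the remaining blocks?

Cut enough for a CD68 and galectin-3 double stain with a nuclear counterstain. A sizeable portion of coronary plaque macrophages are galectin-3-negative, especially in unstable lesions, so your proposed count could flatten the very difference you are seeking. Statins may shift the portion the other way, so note who took them.

Score CD68-positive cells per square millimetre over the full plaque to answer your question. Then report the percentage of those cells that also show galectin-3. Human evidence is sparse, so let your own percentages tell you how much each lesion class was undercounted.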